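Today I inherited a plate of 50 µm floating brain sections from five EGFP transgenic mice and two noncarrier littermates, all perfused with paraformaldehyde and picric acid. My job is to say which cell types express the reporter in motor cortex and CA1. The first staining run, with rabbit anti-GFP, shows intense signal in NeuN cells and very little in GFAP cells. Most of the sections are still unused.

An image like this depends on both how much GFP a cell holds and how much the antibody can recognize after fixation. Aldehydes probably hide epitopes, so thin, dimmer astrocytes could vanish while neurons remain intense. Blank controls and good antibody penetration would never reveal that loss.

I will therefore split neighboring sections from every mouse, noncarriers included. Before blocking, half get 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, followed by cooling and a phosphate buffer rinse. I cannot count on Triton to do that job. Both halves then get identical staining and confocal settings, with S100β added for cortex and thresholds taken from matching noncarrier sections.

For each region and cell type, I will divide double-positive cells by all marker-positive cells. The evidence for heating is thin and qualitative, so these pairs will decide. If the fraction rises, noncarriers stay blank, and morphology and markers survive, I will heat throughout. If nothing improves, I will drop the step.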